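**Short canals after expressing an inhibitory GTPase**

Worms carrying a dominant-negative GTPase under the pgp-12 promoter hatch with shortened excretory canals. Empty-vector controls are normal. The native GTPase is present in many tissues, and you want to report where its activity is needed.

Image your promoter's reporter in whole embryos during canal outgrowth. Both pgp-12 and glt-3 can drive expression in other embryonic tissues, at uncertain levels, so the inhibitor might act outside the excretory cell. Before claiming autonomy, repeat with the cleaner 785 bp T28H11.8 promoter, bearing in mind that its later onset makes a negative result ambiguous. Alternatively, use it to drive ZIF-1 against the ZF1-tagged native protein. Early somatic cells already contain ZIF-1, so include tagged animals lacking the driver, and use zif-1(gk117) if the GTPase is needed early.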